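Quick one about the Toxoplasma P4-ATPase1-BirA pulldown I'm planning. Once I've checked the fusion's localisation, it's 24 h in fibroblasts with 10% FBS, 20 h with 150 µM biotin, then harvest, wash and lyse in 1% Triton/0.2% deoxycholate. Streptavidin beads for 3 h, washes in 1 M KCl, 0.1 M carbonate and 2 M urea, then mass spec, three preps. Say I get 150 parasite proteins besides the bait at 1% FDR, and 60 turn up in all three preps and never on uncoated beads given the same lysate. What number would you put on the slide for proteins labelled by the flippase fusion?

Let's work out what each filter buys us. The 1% FDR tells us the identifications are mostly correct, and three preps tell us they recur. Uncoated beads remove proteins that stick to the bare matrix. None of these asks whether a protein's recovery depended on BirA.

Now let's imagine putting parental parasites through the same protocol. Toxoplasma biotinylates its own apicoplast acetyl-CoA carboxylase and mitochondrial pyruvate carboxylase. Both would bind streptavidin, survive the salt, carbonate and urea, and be absent from uncoated beads, so they would pass our filters with no fusion present. Host carboxylases can be removed by sequence, but these are parasite proteins.

Could we just cross those two off and say 58? The naturally biotinylated enzymes are few, but we also have their residual partners and proteins that stick to streptavidin itself. Harsh washes reduce that background, yet sensitive mass spectrometry can still readily find dozens of abundant proteins, often reproducibly. That is the same scale as our list, so background could be a modest share of the 60 or most of them. Correct localisation of the fusion doesn't tell us which.

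So we can't yet put a number on proteins labelled by the fusion. The slide could say "60 proteins reproducibly recovered on streptavidin; BirA dependence not yet tested". Since we're still planning, let's add three preps of the parental strain with the same 150 µM biotin for 20 hours, streptavidin beads and washes, and report the number quantitatively enriched in the fusion line. We should test all 150, because a real target can also appear weakly on bare beads. To call those hits specific neighbours of the flippase, we would also want an unrelated BirA fusion in the same membrane.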